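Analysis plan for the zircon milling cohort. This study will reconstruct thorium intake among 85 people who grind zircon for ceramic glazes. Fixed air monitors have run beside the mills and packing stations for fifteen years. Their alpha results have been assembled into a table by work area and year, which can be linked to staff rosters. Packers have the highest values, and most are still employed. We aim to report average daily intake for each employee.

Area averages can miss dust raised near a worker's face and conceal differences between colleagues. We will therefore test the table against thorium measured in long-serving packers.

Where predicted signals exceed detection limits and the background in unexposed controls, we will obtain repeated 24-hour urines for ICP-MS, adding lung counts where feasible. Current ICRP models will predict each measurement for 1 Bq/day over that person's employment, assuming Type S absorption, nose breathing and measured particle size. Daily intake equals the background-corrected measurement divided by this prediction. We will compare it with the air estimate for the same years, varying particle size, mouth breathing and dissolution rate.

For all staff, we will verify sampler efficiency for coarse dust and correct alpha self-absorption. Repeated personal sampling will test the area groupings, and task observation will determine whether 1.2 or 1.7 m³/h describes breathing.

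Persistent disagreement will prompt investigation and individual reassessment. Evidence for severalfold underestimation comes from mineral sands work alone, so we will assume no ratio for this mill.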